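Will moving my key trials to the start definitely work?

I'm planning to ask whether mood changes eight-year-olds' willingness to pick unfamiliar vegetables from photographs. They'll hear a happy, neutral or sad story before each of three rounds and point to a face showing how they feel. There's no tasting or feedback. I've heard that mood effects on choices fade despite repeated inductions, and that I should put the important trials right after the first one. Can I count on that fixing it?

No. Front-loading is the first schedule change to try, but it is untested. If fading comes from settling into a rule through repetition, packing the same choices into round one will gain little.

The fading itself is established in mostly young adults making compound-cue choices without feedback. Film clips shift their mood ratings every time, yet the effect on choices shrinks, so pooling three blocks gives up about a third to a half of it. With children and stories, you need to measure whether the effect lasts, and the face scale cannot tell you that.

Fit a mixed-effects logistic regression to the vegetable choices, with child as a random effect. Include story group (happy 1, neutral 0, sad −1), round (0, 1, 2) and their interaction. The group coefficient is the opening effect, and the interaction is its change each round.

Begin with an evenly spread pilot and plot the choice differences by round. Keep that schedule if they are stable with adequate precision. If they drop, as they do in the adult task, pilot front-loading against it, and switch to fresh photographs each round if that brings no gain.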